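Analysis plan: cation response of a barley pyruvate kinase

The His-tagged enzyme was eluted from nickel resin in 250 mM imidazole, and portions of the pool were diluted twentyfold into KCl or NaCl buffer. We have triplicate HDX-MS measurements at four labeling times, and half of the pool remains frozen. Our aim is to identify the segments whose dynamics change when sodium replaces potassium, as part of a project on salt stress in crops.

The customary analysis subtracts one uptake map from the other, trusting the shared 12.5 mM imidazole to cancel. That fails if imidazole affects only one enzyme state, and replicates would simply repeat the error.

We will therefore dialyze the remaining enzyme into each buffer, confirm ligand binding, and label both states with and without imidazole, matching the original carryover and pH. Only differences that persist without imidazole will be assigned to the cation. Evidence for this bias comes from one transporter, so its size here, if any, must be measured.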